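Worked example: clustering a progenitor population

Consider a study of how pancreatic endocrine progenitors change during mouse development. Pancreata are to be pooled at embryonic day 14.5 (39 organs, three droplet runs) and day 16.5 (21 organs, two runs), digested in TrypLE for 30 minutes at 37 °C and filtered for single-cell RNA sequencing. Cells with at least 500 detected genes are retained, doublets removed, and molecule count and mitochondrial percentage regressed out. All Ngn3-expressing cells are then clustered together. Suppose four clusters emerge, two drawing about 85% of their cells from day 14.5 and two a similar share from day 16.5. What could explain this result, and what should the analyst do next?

I'll start with what no age effect would look like. With similar progenitor yields per run, each cluster would be roughly 60% day 14.5 and 40% day 16.5. Skews of 85% in opposite directions can't come from unequal sampling alone, so something distinguishes the cells.

If I called that development and was wrong, despite good quality metrics, where would I have slipped? The ages went through separate runs, and regressing out molecule count and mitochondrial percentage wouldn't remove gene-specific batch effects or ambient RNA. But those effects would have to rival the large expression changes that Ngn3 cells undergo as they leave the duct-like epithelium, stop cycling and differentiate. Variation between runs of one protocol is usually smaller. It would also have to make three runs agree with each other and differ from the other two. That is possible, but less likely than real change across two days of rapid pancreatic development.

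The other step those metrics can't see is the warm digestion. Thirty minutes can induce Fos, Jun and heat-shock genes. Both ages get the same treatment, though, so I'd expect a largely shared signature, and it would only change my reading if those genes dominated the cluster markers.

My likeliest explanation is that Ngn3 cells occupy several states whose proportions change with age, reflecting maturation stage and possibly different lineage biases. Next I'd label cells by run, checking that each cluster's enrichment recurs across runs of the same age and that more stable populations, such as endothelium, mix across ages. Then I'd examine markers, including Sox9, Neurog3, Fev, Chga, Arx and Pax4, and compare ages at matched differentiation stages, confirming key differences in tissue sections. I wouldn't automatically integrate away the age difference, since that could erase the biology being sought.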